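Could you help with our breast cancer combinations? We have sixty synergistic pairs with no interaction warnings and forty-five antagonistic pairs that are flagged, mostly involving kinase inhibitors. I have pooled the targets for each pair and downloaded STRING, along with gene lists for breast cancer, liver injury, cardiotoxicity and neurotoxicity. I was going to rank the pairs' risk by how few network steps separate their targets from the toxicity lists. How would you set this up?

That ranking would probably make your synergistic pairs look worst, since such pairs usually lie closer to both cancer and toxicity genes. Measure preferential reach instead.

Start with equal probability on the pooled targets, p₀, and iterate p ← 0.5Wp + 0.5p₀, where W is the normalized adjacency matrix. After convergence, drop the targets and test the ranked genes above the elbow for positive enrichment in each list. Compare your groups by rank-sum tests. Look for stronger cancer enrichment among synergistic pairs and stronger liver enrichment among flagged ones. Your cardiac and neural results may stay inverted, so don't rank risk by them.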